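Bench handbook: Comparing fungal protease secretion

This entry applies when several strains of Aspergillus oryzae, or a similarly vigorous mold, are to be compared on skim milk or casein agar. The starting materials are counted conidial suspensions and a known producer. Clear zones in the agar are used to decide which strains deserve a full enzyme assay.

Plates are usually read straight from the incubator, but a spreading mold can overgrow its own clearing and look falsely weak. Reading sooner may catch too little enzyme. Give the halo time to develop after growth has stopped.

1. Pour plates to one depth with one nitrogen source. Omit nitrate, which can suppress weak halos.
2. Spot about 1,000 conidia in replicate, so that strains start equally.
3. Incubate for 3 days at 30 °C to build up enzyme. Mark and photograph the margins to reveal any later spread.
4. **Refrigerate for 7 days at 4 °C, wrapped against drying.** This halts the mycelium while proteolysis slowly continues past its edge.
5. Flood casein plates with 0.4 M trichloroacetic acid just before reading, to precipitate undigested protein.
6. Record colony diameter C, clearing diameter H and width (H − C)/2, so that growth differences remain visible.
7. Verify important differences in supernatants, because chilling may favor cold-active enzymes.

The timings have not been optimized. Pilot unfamiliar strains, shorten growth if free agar runs short, and then use one schedule throughout. Molds that spread at 4 °C are unsuitable.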